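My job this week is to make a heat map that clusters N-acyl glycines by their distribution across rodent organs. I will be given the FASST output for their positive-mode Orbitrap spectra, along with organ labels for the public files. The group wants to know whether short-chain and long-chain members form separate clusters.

Every cell will be a hit count, so the counts come first. Most hits from such acyl amide searches don't clear 0.7 on raw spectra, and I can't assume that all cells would shrink equally.

I'll feed each pair's spectrum identifiers to the GNPS resolver under the original search settings and retain raw cosines above 0.7, noting failed lookups apart from low scores. Organ labels go on afterward. I'll show the group both count tables and whether the clusters shift, and I'll draw the final figure from the filtered one.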